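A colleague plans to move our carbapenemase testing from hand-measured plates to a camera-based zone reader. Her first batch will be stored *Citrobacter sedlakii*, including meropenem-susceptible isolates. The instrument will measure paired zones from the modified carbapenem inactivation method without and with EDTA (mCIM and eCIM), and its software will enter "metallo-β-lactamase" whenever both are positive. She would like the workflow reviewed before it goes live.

The automatic comment needs changing. However precisely the zones are measured, meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies can give two positives with no metallo-β-lactamase (MBL). The trouble starts before imaging, when a dense suspension with weak serine β-lactamase activity exhausts the disk. Why EDTA then widens the zone is unsettled.

Have the software enter "class unconfirmed, continue precautions" for double positives lacking an identified MBL gene. Collect PCR results and carbapenem and ceftazidime-avibactam MICs, but allow none of them to clear the flag. An IMP-27 producer can look susceptible and escape PCR.

The flag should order another mCIM, with an imipenem disk in one tube and imipenem-relebactam in another. Each gets a 1 µL loopful in 2 mL broth for four hours at 35°C. With no established cutoff to program, someone must compare the zones with KPC, NDM and carbapenemase-negative controls. Even partial restoration by relebactam favors a serine enzyme, though KPC remains possible. Unresolved isolates go for sequencing.

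I would approve the workflow once this hold is built in.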